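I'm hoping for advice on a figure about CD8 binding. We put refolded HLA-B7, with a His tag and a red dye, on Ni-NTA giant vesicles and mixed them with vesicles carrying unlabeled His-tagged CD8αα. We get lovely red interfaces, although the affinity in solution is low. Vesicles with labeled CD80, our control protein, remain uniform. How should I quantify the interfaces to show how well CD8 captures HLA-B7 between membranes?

The sample you most need is HLA-B7 without CD8. Refolded, dye-bearing class I complexes can zip vesicles together and become concentrated there. CD80 does not, so it cannot reveal whether your red interfaces need CD8.

1. Prepare HLA-only vesicles with the same protein-to-lipid ratio and incubation as in your figure. Examine CD8-only vesicles too. Keep CD80, and add a CD2–CD58 vesicle mixture as a positive control.
2. Remove background, then divide each interface's mean signal by the summed means of its two free membranes. A ratio of 1 means simple overlap. Confirm that a lipid probe gives about 1, and repeat with at least three preparations. Any excess in the HLA-only sample is your baseline.
3. Repeat the mixture with a distinguishing lipid color in the CD8 vesicles. Plot HLA–HLA and HLA–CD8 interfaces separately beside that baseline. Only the mixed pairs can support capture by CD8.

Reports of this behavior are limited to one laboratory, so let your control decide for HLA-B7. If it does self-bind, avoid calling that native, since dye, refolding or aggregates could be responsible.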